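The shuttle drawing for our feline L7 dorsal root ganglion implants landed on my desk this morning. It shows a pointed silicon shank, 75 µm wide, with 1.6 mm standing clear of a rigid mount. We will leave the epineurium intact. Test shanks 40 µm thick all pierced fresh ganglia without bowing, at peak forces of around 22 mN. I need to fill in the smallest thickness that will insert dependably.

The choice that matters most is how I model the tip. If the ganglion pinned it, the effective length factor would be K = 0.7. But a point can slide across that rounded sheath, and the ganglion can shift beneath a point that has caught. Contact changes with every attempt, so I must design for a free tip, K = 2, which demands about eight times the bending stiffness.

Setting the buckling load equal to the puncture force gives t = [12F(KL)²/(π²Ew)]^(1/3). For F = 22 mN, L = 1.6 mm, E = 169 GPa and w = 75 µm, that is 28 µm. Pinning would suggest 14 µm, and even a fourfold load margin on that design would leave it liable to buckle.

Next I will measure F near 28 µm, using shanks too short to bow, and recalculate. The safety margin goes on afterward. At the present force, a twofold load margin means about 35 µm.

Performance right at the fixed-free limit is untested, so I will film repeated insertions into fresh ganglia at surgical angles, looking for an abrupt force drop without bowing.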